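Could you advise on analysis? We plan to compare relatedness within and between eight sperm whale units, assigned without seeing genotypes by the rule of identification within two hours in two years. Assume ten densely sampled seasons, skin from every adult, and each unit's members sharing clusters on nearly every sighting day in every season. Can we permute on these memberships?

Circularity is the usual objection, but your assignments ignore genotypes, so it doesn't arise.

Your plan does pool a decade under a rule whose links never lapse. That can misrepresent membership when linked animals spend substantial periods apart. Gradually merging units or loosely attached matrilines then get one label, which can dilute within-unit relatedness.

Your members, however, keep almost constant company in every season, with enough sightings to show it. There is no period of separation for pooling to hide, so the accumulated list also describes each individual year. Use the eight units as they stand. Build matrices of pairwise relatedness and shared membership, and test their correspondence by permuting whale identities in one matrix.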